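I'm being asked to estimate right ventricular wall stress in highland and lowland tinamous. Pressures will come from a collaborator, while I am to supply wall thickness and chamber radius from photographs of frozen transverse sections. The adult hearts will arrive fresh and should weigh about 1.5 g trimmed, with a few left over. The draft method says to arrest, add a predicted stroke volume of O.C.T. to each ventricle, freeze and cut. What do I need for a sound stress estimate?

The usual thinking is that one beat's volume gives lifelike geometry, but with that much O.C.T. I should expect the right wall to rupture at freezing. Stress scales with pressure times radius over thickness, so a torn wall would compromise both numbers I am supplying.

I'll halve the fill. With M as trimmed, blotted mass in grams, each ventricle gets (0.175 × M^1.05)/2 mL, about 0.13 mL at 1.5 g. In adult tinamous this keeps the cavities defined and the walls measurable.

Half is a working amount from bench practice and has not been optimised, so I'll run the leftover hearts first, looking at the right wall after injection and again after cutting. If it is torn before freezing, I'll inject less and review my dissection. If it tears only later, less medium is my first move. A collapsed chamber means looking for leaks before raising the volume.

For matching anatomy, I'll use the last two consecutive sections toward the apex that show the right atrioventricular valve, averaging ten thickness readings across the free wall in each. I'll hold the fill fraction constant across both populations and calculate stress from those intact outlines.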